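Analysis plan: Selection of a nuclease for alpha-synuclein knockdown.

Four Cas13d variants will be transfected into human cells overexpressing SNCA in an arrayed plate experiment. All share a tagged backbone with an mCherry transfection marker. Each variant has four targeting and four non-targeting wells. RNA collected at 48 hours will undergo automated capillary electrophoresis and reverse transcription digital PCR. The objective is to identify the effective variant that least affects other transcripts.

The primary endpoint will be retention of the untargeted mCherry transcript. For each variant, we will divide background-subtracted mCherry copies in targeting wells by those in its own non-targeting wells, using equal RNA input. Among variants with comparable SNCA knockdown, we will select the one nearest one. The enzyme-by-guide interaction in a two-way ANOVA will test differences against replicate variation.

No variant will be ranked or excluded by rRNA fragment peaks or integrity numbers. Fragmentation can reverse the true order, because DjCas13d can alter hundreds of genes with rRNA intact, while the cleaner hfCas13d occasionally cuts it. Integrity numbers can stay normal even when fragments are present. Cas13 self-depletion is likewise unreliable and will not be scored.

We will blot the shared tag in parallel non-targeting wells. Unless a dirtier variant is less abundant, we will retest it at lower doses with filler DNA. Because reporter validation is narrow and covers only overexpressed targets, triplicate RNA-seq against each variant's own control will confirm the selection and resolve ties.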